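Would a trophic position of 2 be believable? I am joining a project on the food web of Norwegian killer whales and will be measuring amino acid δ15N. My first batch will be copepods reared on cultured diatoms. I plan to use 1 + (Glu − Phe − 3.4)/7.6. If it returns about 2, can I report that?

As animals process food, glutamic acid becomes enriched in nitrogen-15 while phenylalanine usually changes little, so their gap counts feeding steps.

That count falls about two levels short in Norwegian killer whale skin. There, the proline formula 1 + (Pro − Phe − 3.1)/4.5 gives plausible values, though it needs checking against known diets because results vary by lab.

Your copepods, however, will eat only algae. They belong at level 2, and your equation is well established for such grazers. Run your normal standards, keep the equation and report the value.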